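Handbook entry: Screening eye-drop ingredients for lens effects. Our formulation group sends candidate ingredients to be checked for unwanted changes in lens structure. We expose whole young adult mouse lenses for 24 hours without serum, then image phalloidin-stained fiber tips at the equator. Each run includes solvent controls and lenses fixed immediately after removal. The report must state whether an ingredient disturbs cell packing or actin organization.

Maintain all screening lenses in 1 ng/mL FGF2.

1. Supplement one shared batch of medium, because packing deteriorates without FGF2.
2. Disregard explant differentiation doses. Even 5–25 ng/mL restrains protrusions further and draws tips closer, so a disruptive ingredient could appear harmless.
3. Titrate reference inhibitors too. Nitro-blebbistatin is effective at 40 µM, yet fibers turn abnormal at 50 µM.
4. Verify each FGF2 lot, since the evidence for this dose is slim. Controls should share the smooth hexagons and posterior lamellipodia of immediately fixed lenses.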